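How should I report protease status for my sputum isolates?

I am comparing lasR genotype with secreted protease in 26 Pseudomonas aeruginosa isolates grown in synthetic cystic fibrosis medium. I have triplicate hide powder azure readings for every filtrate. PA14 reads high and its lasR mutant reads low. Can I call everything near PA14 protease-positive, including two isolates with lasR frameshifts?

Scoring against a reference on hide is common, but that substrate can make deficient clinical isolates look positive even when the reference mutant reads low. Let casein and elastin decide. Run the same filtrates, adjusted for harvest OD600, on skim milk agar and Elastin-Congo Red alongside wild-type dilutions. With genotypes concealed, put cutoffs between your positive and deficient controls. Report reduced activity when both are low, regardless of hide, and intact activity when both persist. Repeat mixed results. How often hide misleads is unknown, so recheck all 26 isolates.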